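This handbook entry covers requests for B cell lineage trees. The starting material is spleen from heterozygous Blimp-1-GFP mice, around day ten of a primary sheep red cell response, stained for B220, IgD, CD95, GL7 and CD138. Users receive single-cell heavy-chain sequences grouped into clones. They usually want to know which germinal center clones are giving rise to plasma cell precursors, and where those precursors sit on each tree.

A clone can look unproductive simply because its differentiating members were never sorted. Settle the sampling before building trees.

1. Gate B220-positive, IgD-low, CD95-positive cells without restricting GL7. Cells appear to lose GL7 as Blimp-1 rises, so the standard gate removes mutated, later-stage members.
2. Plot GL7 against GFP. Set the detection threshold on wild-type germinal center cells and split the positive range, roughly 1.5 to 2 logs, into dim and bright. CD138 helps because it appears mainly on bright cells.
3. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells, since all three are mutated. Collect GFP-negative germinal center cells separately for the remaining branches.
4. Reject GL7-negative dim cells. They are mostly germline and probably extrafollicular, and could falsely suggest output near a tree's root. Reject conventional B220-intermediate, CD138-positive plasma cells, which are also mostly unmutated now.
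5. Index-sort, and refine the plasma cell boundary using recorded B220, CD95 and CD138. Do not exclude on CD138 alone or apply light zone or dark zone gates, because each loses wanted cells.
6. Sort directly for PCR, because bright cells clone poorly on feeders.
7. Sequence a few cells from each fraction, including rejected ones, to detect missed populations. Use follicular B cells for background error and GFP-negative germinal center cells as the mutated reference.
8. Retain in-frame sequences without premature stops. At bases with quality scores of at least 30, calculate mutation load as 100 × germline mismatches ÷ bases assessed. Accept fractions in which most cells exceed background.
9. Build the trees and label each cell by fraction, so that stages remain distinguishable.

These gates have limited support, especially the GL7-negative dim exclusion. Mutation suggests germinal center origin but proves neither that origin nor antigen specificity. Revalidate for other reporters, tissues or antigens, and for later or recall responses, when conventional plasma cells may be well mutated.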